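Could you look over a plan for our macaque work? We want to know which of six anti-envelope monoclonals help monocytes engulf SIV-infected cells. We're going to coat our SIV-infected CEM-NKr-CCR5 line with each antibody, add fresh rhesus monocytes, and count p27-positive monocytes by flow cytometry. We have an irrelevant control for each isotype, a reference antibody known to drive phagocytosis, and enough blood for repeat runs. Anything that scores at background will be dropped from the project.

Before dropping anything, find out whether your targets can give a signal. In HIV assays with primary human monocytes, infected CEM-NKr cells can show no measurable uptake with antibodies that work well on infected primary CD4+ T cells. Labs differ on this, and it isn't established for macaque cells, so run both targets side by side with your reference antibody. Use these amounts from the human assay as starting points.

1. Prepare activated, infected primary rhesus CD4+ T cells by your usual procedure, alongside the infected line. Aim for 10–40% p27-positive cells. Good infection alone doesn't show that a target will be taken up.
2. Incubate 30,000 of each target with the reference antibody for 30 minutes at 37°C, covering 0.05–1 µg/mL. Give each target its own matched irrelevant-antibody and no-antibody wells.
3. Label one batch of monocytes with 0.1 µM CellTracker Deep Red for 20 minutes at 37°C, then wash. Sharing this batch keeps donor differences out of the comparison.
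4. Add 90,000 monocytes per well and incubate for three hours at 37°C.
5. Wash and stain surface CD3, using a macaque-reactive clone, to detect attached T cells. Fix in 4% paraformaldehyde, permeabilize, and stain p27.
6. Set the p27 gate on the no-antibody wells. For each target, subtract the percentage of labeled monocytes that are p27-positive with irrelevant antibody from the percentage with the reference.
7. Image some monocytes if you intend to claim whole-cell uptake, since ingested virions or fragments could also carry p27.

If both targets beat background, use whichever is convenient. If only one does, use that one. If neither does, check antibody binding and monocyte Fc receptors. Should the comparison prove impractical, make primary CD4+ T cells your first choice. Then test the six monoclonals on the chosen target, with the reference on every plate.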